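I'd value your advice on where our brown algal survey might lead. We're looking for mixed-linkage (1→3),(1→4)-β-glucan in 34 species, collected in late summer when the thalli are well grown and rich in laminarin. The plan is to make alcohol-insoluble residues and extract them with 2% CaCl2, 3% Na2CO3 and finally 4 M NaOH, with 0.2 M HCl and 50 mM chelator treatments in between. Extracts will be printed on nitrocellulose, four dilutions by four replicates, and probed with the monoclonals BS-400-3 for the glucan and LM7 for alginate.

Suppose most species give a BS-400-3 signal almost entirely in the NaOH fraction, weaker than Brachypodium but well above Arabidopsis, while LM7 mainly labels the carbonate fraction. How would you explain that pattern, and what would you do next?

Let's follow where each polymer should go. Calcium chloride removes water-soluble material, including laminarin and much of the fucan, while keeping alginate insoluble. Acid and carbonate then release alginate as its sodium salt, and strong alkali frees glucans held tightly in the wall. LM7 labelling the carbonate fraction tells us that the sequence is working. Although that antibody was raised against pectin, it also recognises alginate.

With late-summer thalli, we should ask whether BS-400-3 is seeing laminarin, which also has (1→3)-β linkages and can survive alcohol washing. For that to explain the pattern, a small storage glucan would have to resist the aqueous, acid, chelator and carbonate steps, stick to nitrocellulose, and bind an antibody that strongly prefers mixed linkages. Even the less soluble forms should largely have washed out by then, and any appreciable cross-reaction should show up in the earlier fractions. Laminarin is therefore an unlikely source.

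What about another wall polymer? Alginate peaks in the wrong fraction, and fucans should appear substantially in earlier extracts. Arabidopsis contains cellulose and alkali-soluble hemicelluloses yet stays low, which argues against general glucan binding. An unfamiliar algal epitope remains possible, but nothing here points to one.

Our best explanation is that mixed-linkage glucan is widespread in these brown algae and is tightly held in the wall, extracting separately from most of the alginate. The weaker signal suggests less than in Brachypodium, although antibody intensity is only semiquantitative.

Next we would treat neutralised NaOH extracts with lichenase, which should abolish the signal, and run a laminarin standard alongside. We would identify the released oligosaccharides by chromatography and mass spectrometry, looking for the diagnostic G4G3G trisaccharide and its ratio to the tetrasaccharide. Finally, immunolabelling sections, with alginate removed if it masks the epitope, would show where in the wall the glucan sits.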